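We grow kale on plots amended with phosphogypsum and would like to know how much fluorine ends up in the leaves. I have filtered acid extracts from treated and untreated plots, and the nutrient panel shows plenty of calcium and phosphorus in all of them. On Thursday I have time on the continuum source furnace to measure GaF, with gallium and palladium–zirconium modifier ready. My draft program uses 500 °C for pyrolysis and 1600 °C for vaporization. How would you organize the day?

Running hot is the natural way to free fluoride from calcium salts, but it adds interference. At 1600 °C, calcium can take away about a fifth of your response, probably as CaF, while phosphate adds more false absorbance.

Spend the morning scanning 1000–1600 °C with a standard and a kale extract. Choose a setting just past the maximum, likely 1300 °C. Because those effects are only roughly characterized, check recovery there with and without both minerals. Then measure by standard addition, diluting further wherever phosphate structure lingers.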